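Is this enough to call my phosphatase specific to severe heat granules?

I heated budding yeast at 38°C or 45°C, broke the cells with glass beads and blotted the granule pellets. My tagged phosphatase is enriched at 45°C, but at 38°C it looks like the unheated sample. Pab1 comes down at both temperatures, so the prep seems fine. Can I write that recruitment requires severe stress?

Not yet. Your blot shows only what stayed attached through lysis. Severe heat makes sturdy granules, but a protein recruited under mild heat can slip into the supernatant while Pab1 stays put.

Repeat the experiment, dividing every culture, including the unheated one, the moment heating ends. Harvest one half straight away. Crosslink the other with 1% formaldehyde for an hour in ice water, quench with 0.1 M glycine and wash. Lyse both cold, clear at 2,000 × g and pellet at 10,000 × g, each for 10 minutes at 4°C. Give the fractions 20 minutes at 95°C in sample buffer to undo the crosslinks.

Compare each pellet-to-supernatant ratio with its identically processed unheated control, since formaldehyde can trap bystanders. Pyk1 should remain soluble. If it doesn't, fix less and look for unbroken cells.

Image the cells as well. Foci at 38°C with enrichment only after fixation would suggest a fragile association and undercut your claim. This recovery has had little testing, so you may need to adjust the conditions.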